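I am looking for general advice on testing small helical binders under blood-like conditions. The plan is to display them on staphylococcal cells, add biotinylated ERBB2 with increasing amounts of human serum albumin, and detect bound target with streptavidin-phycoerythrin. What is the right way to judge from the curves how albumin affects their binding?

Near-physiological albumin raises the signal of proteins that keep binding ERBB2 in this assay, while non-binders remain at background. Negative controls therefore miss the rise. Alongside your non-binder, run an unrelated protein that binds ERBB2 but not albumin through the entire series, from 0 to 600 µM albumin at fixed target concentration. Judge each candidate against that curve. Falling while the reference holds or rises suggests competition. Rising together proves neither improved affinity nor absence of competition, so report it as retained binding.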